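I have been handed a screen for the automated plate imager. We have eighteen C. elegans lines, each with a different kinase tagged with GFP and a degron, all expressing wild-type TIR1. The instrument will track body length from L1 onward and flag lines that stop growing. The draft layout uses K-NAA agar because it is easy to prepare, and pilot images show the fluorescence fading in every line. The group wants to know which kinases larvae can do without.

"Can do without" means trusting negatives, so my layout needs a second auxin. A line can reach full length on K-NAA yet arrest on IAA, whatever instrument measures it. Those pilot images cannot tell me which compound will give the stronger phenotype, and neither always does. I will put each line, plus the TIR1-only parent, on four separate media: 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain agar. A kinase gets "no requirement detected" only if development is normal and depletion is verified on both auxins.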